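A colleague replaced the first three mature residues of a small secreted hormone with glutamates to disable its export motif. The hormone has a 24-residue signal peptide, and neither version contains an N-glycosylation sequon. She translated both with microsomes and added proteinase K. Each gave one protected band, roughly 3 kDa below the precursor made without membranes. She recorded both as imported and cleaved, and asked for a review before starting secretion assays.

Her reading is sound. Extra care is needed when acidic residues lie between the cleavage site and a closely following sequon. They can then block glycosylation while sparing cleavage, leaving the mutant one glycan below a wild type that is glycosylated beside its working motif. Reports of that effect are mixed, so such constructs need checking with matched standards and Endo H. This hormone has no sequon, and therefore no N-glycan to lose. Protection indicates import, and the shift fits removal of 24 residues at 0.11 kDa each. She can start the secretion assays.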